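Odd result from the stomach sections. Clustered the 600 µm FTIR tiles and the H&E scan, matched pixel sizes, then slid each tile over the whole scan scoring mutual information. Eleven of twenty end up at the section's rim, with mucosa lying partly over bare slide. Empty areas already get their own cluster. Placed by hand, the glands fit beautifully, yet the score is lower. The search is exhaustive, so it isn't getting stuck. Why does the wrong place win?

The likeliest reason is that mutual information (MI) rewards any consistent pairing of labels, including mucosa with glass. Giving empty areas their own cluster doesn't tell it that empty must match empty. At the rim, a large, clean division between glass and tissue can predict your FTIR clusters better than the noisier H&E labels at the true site.

I'd change the search in this order:

1. Make a tissue mask for each image, using amide I intensity for FTIR and colour saturation for H&E. Use raw spectra, since scattering correction makes empty pixels look absorbing. Check that pale mucus isn't being called empty.
2. Maximise restricted mutual information, which penalises tissue paired with background while letting tissue clusters pair freely: RMI = MI + m·log(1−α) + b·log(1 + αm/b). Here m is the fraction of pixels empty in exactly one image and b the fraction empty in both. Use one log base throughout, set the last term to zero when b = 0, and start with α = 0.25. A cruder option is to reject positions where more than about 10% of the tile's tissue pixels land on glass. Tune either value on your hand placements. Don't just drop the glass pixels, since scores from small overlaps are biased upwards.
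3. If tiles now land on the wrong tissue, check whether the two clusterings describe different things. H&E clusters often separate nuclei from cytoplasm, while FTIR separates tissue layers. Blur the H&E to the infrared optical resolution before clustering, and try four to six tissue classes.
4. If you rotated the tiles when placing them by hand, add rotation to the search, because sliding alone can't reach that fit. Steps of 1 to 2° are a reasonable start.

For a quick check, take one failed tile and compare its joint label histograms at the rim and at your position. If one or two mucosal clusters pair mainly with glass at the rim, that is the culprit. A diffuse histogram at your position is common even for a correct match, so try step 2 before step 3. Normalised mutual information alone is unlikely to cure this, since it allows the same pairings.

Gastric glands are repetitive, so some tiles may stay ambiguous. For those, use stage coordinates or your hand placement and refine within 100 to 200 µm. If the other nine are correctly placed, they can anchor tiles from the same section.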